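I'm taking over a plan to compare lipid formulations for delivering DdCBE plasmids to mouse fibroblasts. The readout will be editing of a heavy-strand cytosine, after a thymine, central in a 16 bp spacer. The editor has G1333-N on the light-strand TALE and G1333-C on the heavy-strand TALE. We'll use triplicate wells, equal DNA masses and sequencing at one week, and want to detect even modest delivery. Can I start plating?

The whole comparison relies on a reporter enzyme that assembles from two different pieces, each held at its own end of the target. Which piece goes where can bias such an enzyme towards one side of its substrate. The explanation is probably the direction it faces once assembled.

For a central cytosine and this split, the known preference runs against our design, since G1333-C is on the TALE that recognises the strand we want edited. Every formulation would suffer alike, so the ranking of strong performers might survive. But modest delivery could produce too little editing to distinguish from sequencing noise, and I'd record a usable formulation as a failure.

I won't plate yet. I'll rebuild the pair with G1333-C on the light-strand TALE, opposite the target, and G1333-N on the heavy-strand TALE. Using our established transfection method, I'll compare it with the old pair in sorted cells after a week, to learn how much signal it gains here, and use the better one throughout. If we later keep the edited cells and find excess off-target changes, I'll remake them with expression lowered by a 3′ ribozyme, T2A linkage or both, and check how much target editing remains.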